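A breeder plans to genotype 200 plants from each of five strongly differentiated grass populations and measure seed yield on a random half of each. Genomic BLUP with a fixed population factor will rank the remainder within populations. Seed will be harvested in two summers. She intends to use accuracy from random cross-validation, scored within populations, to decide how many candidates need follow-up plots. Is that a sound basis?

Model answer: A structure correction combined with random validation can mislead when predictions are destined for an unseen group. A population factor can then weaken the ranking, probably because it removes informative contrasts, while random folds reveal nothing. Findings vary, so anyone in that position should start from an intercept alone and check alternatives on wholly omitted populations.

This breeder, however, will have phenotypes for 100 plants from every candidate's own population. With the target represented, models with and without the factor perform much alike. Her candidates are also random members of the same populations as the validation plants, so the folds imitate the real task.

She can keep her model, run the random cross-validation, and size the follow-up from its within-population accuracies, advancing more candidates where accuracy is lower.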